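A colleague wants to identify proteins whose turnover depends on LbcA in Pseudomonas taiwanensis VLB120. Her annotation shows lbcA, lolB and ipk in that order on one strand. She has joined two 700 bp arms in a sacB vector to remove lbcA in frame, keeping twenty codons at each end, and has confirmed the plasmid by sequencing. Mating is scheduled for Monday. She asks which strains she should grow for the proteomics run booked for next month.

The two genes following lbcA are essential, so the strain list depends on first changing the allele. An in-frame deletion preserves translational coupling, but it can remove an internal promoter or destabilize the message, even with forty codons retained. She could reach her booking with only wild type.

In P. aeruginosa, this locus has resisted in-frame deletion and accepts a gentamicin cassette only in the operon's direction. That evidence is qualitative, and rescue by the cassette's promoter is untested, but the shared gene order makes it a sensible guide.

Before mating, she should insert aacC1 between her arms, facing lolB, with its own promoter and no terminator. The lolB ribosome-binding site and start codon must survive. She should counterselect on sucrose plus gentamicin, confirm loss of the vector and all intact lbcA, and keep the cassette permanently.

For proteomics, she needs wild type and mutant carrying empty vector, plus the mutant expressing lbcA alone in trans. She should compare their lolB and ipk transcripts and credit LbcA only with protein changes that complementation reverses.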